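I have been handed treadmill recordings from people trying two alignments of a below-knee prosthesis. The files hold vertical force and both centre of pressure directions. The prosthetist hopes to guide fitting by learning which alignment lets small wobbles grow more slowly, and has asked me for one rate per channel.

These rates come from tracking the mean log distance between initially similar gait states. In healthy walkers, it climbs quickly for about 0.5–0.75 stride in force, 1.5–2 in lateral pressure position and longer fore-aft, which period doesn't predict. One window would catch different phases.

Prosthesis users may differ, so I'll plot each curve until it flattens, then fit between its first crossings of 10% and 90% of the start-to-maximum height. I'll check that slow creep doesn't dominate and that nudging those limits preserves my answer.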